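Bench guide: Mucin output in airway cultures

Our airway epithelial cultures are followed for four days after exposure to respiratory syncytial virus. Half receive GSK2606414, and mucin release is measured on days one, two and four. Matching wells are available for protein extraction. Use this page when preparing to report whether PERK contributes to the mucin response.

1. Lyse mock and infected wells, with and without drug, on all three sampling days. In Zika-infected A549 cells, this compound can spare IRE1α on day one yet partly suppress its phosphorylation later. That evidence is narrow, so determine the direction and timing in our cultures.
2. Probe every set for PERK, phospho-IRE1α, total IRE1α and a loading control. This matters most, because a PERK-only panel cannot reveal a second affected sensor. Run thapsigargin with and without drug to verify detection.
3. Confirm loss of the upper PERK band. Missing ATF4 or spliced XBP1 proves nothing when infected vehicle wells also lack them.
4. Express phospho-IRE1α relative to total as R, and compute percent inhibition as 100 × (1 − R with drug / R with vehicle). Use a paired test on log ratios from three or more independent experiments. Check totals, whose decline inflates R.
5. Where IRE1α changes, read both sensors across a dose series. There may be no selective dose, in which case report both effects and test the mucin response with PERK knockdown.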